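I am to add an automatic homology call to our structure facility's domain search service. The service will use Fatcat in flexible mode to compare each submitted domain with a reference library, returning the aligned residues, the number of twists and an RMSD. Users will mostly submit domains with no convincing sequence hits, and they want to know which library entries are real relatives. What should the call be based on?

The tempting input is the RMSD after twisting, but unrelated library entries get twisted into place too. With Matt and FlexProt on distantly related domains, bending sharply reduces decoy RMSD and leaves the classes less well separated than rigid scoring does. Fatcat tries to use few bends, which might help, but that protection is unproven. Rigid scoring is my starting point here as well.

I need Fatcat only for its N residue correspondences. I'll look up their Cα atoms in the untwisted input structures, perform a single Kabsch fit over the whole set, and take the RMSD from that fit.

The call will rest on RMSD − mN, with smaller values favoring a relationship. I'll select the m and cutoff that turn away the most random decoys while admitting at least 90% of known relatives.

Since this is a different aligner, I'll verify the error rates on superfamilies excluded from tuning, with sequence-similar decoys included, and inspect the missed relatives for hinges. The first thing I'll write is the routine that refits Fatcat's matches rigidly.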